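Slow and never look alike until I've waited long enough. I've been reading about a TANGO2-family protein whose absorbance peak on binding heme can take hours to develop. A quick scan says that it doesn't bind. Reductant hastens the peak, possibly because the protein prefers reduced heme.

Then there are Toxoplasma repair mutants that survive atovaquone but eat through host cells so gradually that the normal one-week count misses them. Around day twelve, their clearings show. Both readings are timed for livelier subjects.

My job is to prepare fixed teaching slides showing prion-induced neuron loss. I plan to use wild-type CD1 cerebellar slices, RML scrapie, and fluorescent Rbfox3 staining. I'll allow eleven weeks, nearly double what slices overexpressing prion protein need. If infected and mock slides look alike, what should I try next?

I too have taken my clock from something faster, so a blank could just mean unfinished. My intact granule layer would be the missing peak, and I might wrongly abandon the preparation. I have no equivalent of the reductant, so I need patience.

Eleven weeks is only where prion load plateaus, near day 77. These slices follow approximately the mouse's own course, with neurons and synapses detectably depleted from about day 140, though that estimate is thinly supported. Good cultures reach day 168. I'll maintain spare inserts and a backup batch, fix on days 140 and 168, and choose slides after measuring loss against same-age mocks.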